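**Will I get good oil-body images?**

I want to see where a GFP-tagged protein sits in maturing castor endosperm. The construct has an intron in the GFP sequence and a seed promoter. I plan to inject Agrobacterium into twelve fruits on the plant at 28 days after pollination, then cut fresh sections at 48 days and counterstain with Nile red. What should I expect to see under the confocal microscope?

**Best answer**

You needn't worry about glowing bacteria confusing the picture, since they can't remove that intron.

Look instead at the long wait between piercing an immature tissue and examining it. Tissue that is still being built can respond to such damage by dying over the following weeks, perhaps because its cells are dividing. This matters whatever the eventual readout is.

Your images need living endosperm 20 days after injection, just as an oil assay would. Starting at 28 days, you will most likely have aborted seeds and nothing worth sectioning, which says nothing about whether the fusion works.

Injection at 20–30 days kills nearly all castor seeds over that interval. Inject at about 40 days, during the fastest oil synthesis, which also suits a study of oil bodies. Use a dilute suspension, at an optical density of 0.2, and give each seed a second hole as a vent. Expect 50–60% to abort by 20 days even so, and start with at least 25 fruits if you want ten to screen for fluorescence. Survivors will be drying by then, so section some earlier to catch the stage you wanted.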